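How far can a label be trusted outside the place where it earned its reputation?

The OX40-Cre mouse is used to delete genes in activated and regulatory T cells. It also deletes them in the epidermis and hair follicles. When such a mouse develops skin disease, T cells can be blamed for trouble that begins in the skin's own cells.

Certain PCR primers are regarded as specific to the diatom genus Pseudo-nitzschia. In Arctic water they also amplify a diatom of another genus, giving a product of plausible size. Because the intruder favours cold, salty water, the error can pass for an ecological trend.

In both cases, an unexamined population meets the selection rule, and its contribution is booked to the target.

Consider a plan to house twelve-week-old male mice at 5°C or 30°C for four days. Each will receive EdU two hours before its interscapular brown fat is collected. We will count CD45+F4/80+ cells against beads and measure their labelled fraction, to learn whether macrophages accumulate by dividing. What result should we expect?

F4/80 is the selection rule, and cold brown fat is the unfamiliar territory. Like the Arctic diatom, the extra population tracks the condition being studied. Expect both count and labelling to rise, inviting the conclusion that one explains the other.

They probably arise largely from different cells. Cold expands monocyte-derived dendritic cells, which express F4/80, and single-cell transcripts put most cycling in dendritic cells, although direct flow confirmation is lacking. In a hypothetical gate with 15% dendritic cells labelling at 30%, and macrophages labelling at 1%, the pooled figure exceeds 5%.

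Remove eosinophils and monocytes, identify macrophages by CD64 with MerTK, and seek CD11c+MHCII+ dendritic cells in the remainder. Report counts and labelling for each. Claim macrophage proliferation only if EdU still rises once dendritic cells are excluded.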